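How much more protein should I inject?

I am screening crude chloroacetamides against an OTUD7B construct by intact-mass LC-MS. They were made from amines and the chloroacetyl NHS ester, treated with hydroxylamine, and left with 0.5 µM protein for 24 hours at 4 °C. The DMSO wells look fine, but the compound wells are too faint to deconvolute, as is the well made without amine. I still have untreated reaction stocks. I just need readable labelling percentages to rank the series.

Check the hydroxylamine before increasing the load. Your amine-free well failed too, which points to a shared reagent, and OTUD7B can lose its signal when this quencher carries over. A larger injection leaves that cause in place. Treat the faint wells as missing data.

Repeat the incubation with just DMSO, just hydroxylamine, the quenched reagent blank and the unquenched reagent blank. Look at total protein counts. If both hydroxylamine samples fade and the others hold, you have your culprit, although why it happens remains unproven.

Next inspect the unquenched blank for a ladder spaced by about 76 Da, caused by residual ester. If unmodified protein predominates, rescreen from your untreated stocks with no quench. If it does not, remake them with less ester or purify them. There is no established substitute quencher.

On the new plate, read background from reagent-only wells, throw out anything that labels repeatedly, and rank single adducts against the purified parent at matching concentration. Verify the winners as pure compounds. Repeat the check for any new target, however closely related.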